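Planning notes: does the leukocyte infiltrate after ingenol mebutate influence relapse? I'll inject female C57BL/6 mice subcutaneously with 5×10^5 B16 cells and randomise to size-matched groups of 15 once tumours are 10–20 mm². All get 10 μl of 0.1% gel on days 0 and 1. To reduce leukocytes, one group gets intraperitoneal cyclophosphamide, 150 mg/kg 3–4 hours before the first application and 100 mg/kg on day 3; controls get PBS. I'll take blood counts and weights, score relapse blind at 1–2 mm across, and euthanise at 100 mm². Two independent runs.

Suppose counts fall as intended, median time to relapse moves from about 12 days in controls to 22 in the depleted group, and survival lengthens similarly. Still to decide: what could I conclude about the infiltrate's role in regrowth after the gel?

The tempting reading is that infiltrating leukocytes promote regrowth, so removing them delays relapse. But cyclophosphamide is an alkylating anticancer drug, and its active metabolites will reach the B16 cells as well as the marrow. Doses of 150 and 100 mg/kg are in the range used to treat mouse tumours, and they arrive just when the gel has reduced the tumour to a small surviving population.

Could direct killing account for ten days? Assuming a doubling time of roughly two days, that delay is about five doublings, equivalent to around 30-fold fewer surviving cells, or a smaller kill plus temporary growth arrest. That is plausible for these two doses. It pushes in the same direction as the proposed leukocyte effect and applies only to the depleted group. Longer survival would follow from the same delay, so it adds no independent evidence.

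Blood counts confirm systemic depletion but cannot say why relapse slowed. Randomisation, blinding and a second run would make the delay reliable without separating its causes. A cyclophosphamide-only arm would reveal antitumour activity, although its effect on an intact tumour would not subtract cleanly from its effect on residual cells.

I need to reduce the infiltrate without poisoning the tumour. I'll use anti-Ly6G against an isotype control, since the early infiltrate is rich in neutrophils, or block recruitment with anti-CD18. I'll confirm the reduction in treated skin by histology or flow cytometry, using markers the antibody doesn't mask, and include antibody arms without gel.

From the present design, I could conclude only that adding cyclophosphamide to ingenol mebutate delays relapse and lengthens survival. The infiltrate's role would remain undetermined: it could promote regrowth, do nothing, or even restrain regrowth, with that benefit's loss hidden by the chemotherapy.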